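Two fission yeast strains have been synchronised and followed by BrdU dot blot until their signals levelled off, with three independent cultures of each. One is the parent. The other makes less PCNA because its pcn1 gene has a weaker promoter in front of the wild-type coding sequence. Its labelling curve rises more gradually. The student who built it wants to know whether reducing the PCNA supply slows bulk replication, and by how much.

Start with what could separate the curves. Trouble arises when a substitution stands in for loss of a modification, because it can also damage the protein. Fission yeast pcn1-K164R behaves this way. Its slow bulk replication is not reproduced by deleting the ubiquitin ligase Rad18, nor its low DNA-bound Polε by deleting Rad18 or the SUMO ligase Pli1. Ubiquitylation loss itself appears in rad18Δ as delayed late regions, less loaded PCNA and extra single-stranded gaps. Labs do not all agree, so anyone using that allele should check it against the deletions.

Here the coding sequence is wild type, and the question concerns supply, which is exactly what was changed. The ordinary two-strain comparison answers it.

1. BrdU accumulates as DNA is copied. With equal DNA loading and background subtracted, the signal S(t) tracks the amount replicated, multiplied by a labelling and detection factor.
2. The plateau carries the same factor and represents completed replication. Dividing cancels the factor, giving the fraction replicated as G(t) = S(t)/S(final). Use each culture's own plateau, before a second S phase begins.
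3. Interpolate the times at which G reaches 0.25 and 0.75, and call them t25 and t75.
4. A uniform delay in entry adds equally to both times, so it cancels in D = t75 − t25. Report onset separately, and confirm comparable synchrony, since scattered entry also flattens a curve.
5. Half the genome is copied during D, so the mean bulk rate is 0.5/D. The new strain's relative rate is therefore D(parent)/D(new strain).
6. Calculate that ratio for each independent pair of cultures, and report its mean and uncertainty.

If the ratio is reliably below one, the student can conclude that reducing the PCNA supply slows bulk replication. No ligase deletions are needed for that claim.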